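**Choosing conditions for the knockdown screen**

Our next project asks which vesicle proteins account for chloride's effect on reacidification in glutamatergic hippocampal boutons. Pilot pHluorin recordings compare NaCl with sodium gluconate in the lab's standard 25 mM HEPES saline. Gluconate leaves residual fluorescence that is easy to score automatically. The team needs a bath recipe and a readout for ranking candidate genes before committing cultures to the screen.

1. Test chloride, gluconate and methanesulfonate at both 5 and 25 mM HEPES first. Low chloride makes final pH sensitive to trapped buffer, so even with HEPES matched, ranking residual fluorescence could select genes affecting buffering.
2. Fit free plateaus to normalised traces. Gluconate's plateau may vanish with less HEPES or methanesulfonate, but evidence is limited, so confirm this locally.
3. Fit the protected decay during a pH 5.25 quench immediately after stimulation, which separates acidification from retrieval.
4. Rank genes by how they alter the slowing that persists across substitutes and buffers, because that is attributable to chloride.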